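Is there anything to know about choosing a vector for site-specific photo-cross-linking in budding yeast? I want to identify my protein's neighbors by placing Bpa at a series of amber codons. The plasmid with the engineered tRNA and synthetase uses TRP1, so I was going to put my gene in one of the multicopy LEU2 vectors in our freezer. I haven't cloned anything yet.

Read the sequence upstream of LEU2 before you use any of them. Some versions of this marker include the adjacent tRNA3-Leu gene, which the map may not show. In pESC-LEU it starts 463 nucleotides ahead of the LEU2 start codon and is reported to depress Bpa incorporation greatly. Cloning into the untouched vector could therefore weaken every cross-link in your series.

If your vector lacks the gene, use it as it is. Otherwise, disable the gene now so that all your mutants inherit the change.

For pESC-LEU, cut at the HpaI and SfoI sites in the tRNA gene, after making sure that both are unique. Purify the backbone and ligate its blunt ends. Where those sites won't serve, remove the gene by inverse PCR while preserving the LEU2 promoter. Sequence across the join and check that transformants still grow without leucine.

This advice rests on qualitative evidence from one multicopy vector, and the mechanism is unknown. To gauge the effect yourself, blot the same amber mutant from original and modified vectors, each grown with and without Bpa.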